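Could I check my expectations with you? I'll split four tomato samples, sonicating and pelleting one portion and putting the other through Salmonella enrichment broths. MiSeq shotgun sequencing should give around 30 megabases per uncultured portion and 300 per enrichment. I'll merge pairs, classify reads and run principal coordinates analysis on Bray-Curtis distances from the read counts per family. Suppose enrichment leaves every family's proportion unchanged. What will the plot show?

Your expectation depends on what goes into the distance calculation. Bray-Curtis on read counts responds to total abundance as well as composition, and your enrichments will have about ten times as many reads as the uncultured portions, assuming similar merging and classification rates.

The dissimilarity is one minus twice the sum of the smaller count for each family, divided by the combined total. If an uncultured portion has N reads and its enrichment has 10N in identical proportions, the shared sum is N, giving 1 − 2/11, or about 0.82. That is a very large distance on a scale ending at 1, with no biological change at all. Two portions sequenced to the same depth, meanwhile, differ only through composition. The four tomato samples would need to have very different dominant families for those differences to rival the depth effect.

Shallower sequencing will also miss some rare families, but that matters little here. Thirty megabases is roughly 60,000 to 100,000 read pairs, and Bray-Curtis is driven by abundant families, so sampling noise should be modest as long as a few thousand relevant reads are classified.

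The plot will most likely show two clearly separated groups along the first axis, with the four uncultured portions on one side and the four enrichments on the other. Differences among tomatoes will mostly appear on later axes. It will look as though enrichment transformed the community, although the separation comes entirely from sequencing depth. Convert the counts to proportions of classified reads, or subsample every library to the same number of classified reads, before calculating distances. Under your supposition, each enrichment should then sit almost on top of its uncultured partner.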